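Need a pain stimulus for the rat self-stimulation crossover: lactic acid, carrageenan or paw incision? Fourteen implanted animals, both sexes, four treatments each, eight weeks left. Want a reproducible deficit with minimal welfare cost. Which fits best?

Use intraperitoneal lactic acid. At a suitable concentration it reliably depresses self-stimulation for about an hour, with recovery usually by the next day, so it suits a crossover. Carrageenan and incision cause longer-lasting injury, yet their effects on self-stimulation tend to be weaker or inconsistent. Choose them only if you specifically need inflammatory or postoperative pain, preferably in parallel groups.

1. Spend the first week or two confirming stable baselines and habituating the rats to saline injections.
2. Start with 1.8% acid in sterile water at 1 mL/kg. Check it in two rats of each sex, aiming for 30 to 50% suppression, and drop to 1% if responding nearly stops. Adjust each sex separately, since Fischer 344 males can need about three times the female concentration. That varies between labs, so let your pilot decide. Avoid 5.4% in females, as it can depress responding for weeks. If concentrations differ, analyze the sexes separately.
3. Give the four treatments a week apart in Latin square order, balanced by sex, with vehicle plus acid as one condition. This leaves about two weeks spare.
4. Run three baseline components, discard the first, and test about 10 to 30 minutes after acid. Analyze total stimulations as a percentage of baseline, since thresholds fail when curves flatten.
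5. Test each drug alone on intervening days if washout allows. Ketoprofen at 1 mg/kg is a good positive control.

Alternate injection sides and track weight and raw baselines. Withhold acid if baseline is more than about 20% below its original level, and call the vet for weight loss or persistent hunching.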